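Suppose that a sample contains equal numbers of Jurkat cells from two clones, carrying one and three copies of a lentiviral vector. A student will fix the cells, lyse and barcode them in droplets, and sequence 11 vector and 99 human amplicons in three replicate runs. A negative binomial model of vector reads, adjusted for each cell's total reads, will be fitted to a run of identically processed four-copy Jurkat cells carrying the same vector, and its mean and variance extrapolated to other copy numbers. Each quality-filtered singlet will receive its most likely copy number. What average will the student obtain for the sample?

Equal numbers of one-copy and three-copy cells have a true mean of two. If I imagine all three runs agreeing on a wrong value, I would look first at the calibration, because every replicate inherits the same four-copy reference and their agreement cannot expose its error.

For that to happen, the reference would have to yield a different share of vector reads per copy. It might have a different ploidy, or its run might have favoured the vector amplicons. How large would the difference need to be? The centre of the three-copy population would cross into a neighbouring class with a scale error of roughly 15 to 20%, while the one-copy population would tolerate much more. Smaller errors would move only the tails. Here the cell background, vector, panel and processing are shared, and the signal is averaged over 11 vector amplicons against 99 human ones. Modest chromosome differences between clones or ordinary run variation should fall short of that. A tetraploid or mislabelled reference would matter, but nothing suggests one.

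I also wonder about extrapolating in proportion when total reads include the vector reads themselves. Assuming equally efficient amplicons and two copies of each human target, vector makes up about 18% of reads at four copies, 14% at three and 5% at one. Scaling from the reference then gives roughly 3.14 and 1.16 copies. That is a real upward bias, but both values still fall into the correct integer classes. Some three-copy cells will be called two or four through noise, with those errors partly offsetting each other.

I expect the student to obtain an average of about two copies per cell, perhaps slightly above, with a sharp peak at one and a broader peak at three, each holding about half the cells.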